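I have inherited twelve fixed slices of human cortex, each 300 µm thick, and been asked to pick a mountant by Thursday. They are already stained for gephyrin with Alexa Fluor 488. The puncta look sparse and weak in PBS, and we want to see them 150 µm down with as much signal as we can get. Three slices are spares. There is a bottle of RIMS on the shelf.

Xanthene dyes, Alexa Fluor 488 among them, lose brightness as iohexol concentration rises. That bottle holds upwards of 80% w/v iohexol, so using it would sacrifice the very thing I was asked to protect.

My first candidate is therefore OPTIClear. It cuts iohexol to 32% and gets back to an index of 1.47-1.48 with 25% thiodiethanol and 20% N-methylglucamine (all w/v, pH 7-8). I will allow six hours at 37 °C with gentle shaking. I expect some dimming even then, and its benefit for sparse puncta is an extrapolation, so I should use the spares.

I will image each in PBS, equilibrate it in either OPTIClear or RIMS, and revisit the same puncta without touching the settings. Retention equals (signal − background) in medium divided by (signal − background) in PBS. I must measure that near the surface, because better transparency could disguise dimming farther in. Then I will check contrast at 150 µm and repeat after our likely wait for the microscope. The brightest medium that reaches that plane gets all the remaining slices.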